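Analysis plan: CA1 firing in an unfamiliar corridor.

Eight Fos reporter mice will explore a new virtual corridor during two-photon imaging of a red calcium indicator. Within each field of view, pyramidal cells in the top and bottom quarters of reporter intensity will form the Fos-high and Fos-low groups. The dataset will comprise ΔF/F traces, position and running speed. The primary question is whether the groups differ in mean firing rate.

The primary estimate will be adjusted for signal per spike. In slices, Fos-induced CA1 neurons resemble other pyramidal cells in kinetics and intrinsic electrophysiology, yet the same spikes evoke smaller transients. Uniform inference settings are therefore likely to underestimate their firing, even within one field of view.

Because this expectation rests on sparse ex vivo evidence, we will calibrate locally. Adjacent induced and non-induced cells, expressing the indicator as in the main cohort, will be imaged in current clamp during defined single spikes and bursts. We define g as integrated ΔF/F per spike in Fos-high cells over that in Fos-low cells, and R as the corresponding ratio of integrated ΔF/F per second in the corridor. Provided responses are approximately linear, we will report R/g, with uncertainty propagated across mice. A g that changes with spike count will yield a range.

Should calibration fail, equal signals will be read as suggesting greater or differently patterned Fos-high firing. A Fos-high excess will be treated as a probable underestimate, and a deficit as inconclusive.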